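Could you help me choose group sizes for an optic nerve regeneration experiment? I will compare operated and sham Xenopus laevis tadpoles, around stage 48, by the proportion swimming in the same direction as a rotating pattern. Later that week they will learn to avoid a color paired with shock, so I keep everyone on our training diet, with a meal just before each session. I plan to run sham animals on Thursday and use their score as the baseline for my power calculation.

Get that baseline from fasted animals. Satiated tadpoles often stay still, leaving no direction to score, so your calculation could rest on a falsely low baseline. On Wednesday, 24 hours before testing, end their meal and move them into clean medium. Give nothing more until scoring ends, then feed immediately. Treat both groups this way in the main experiment, and reserve feeding before and during sessions for avoidance training. The interval comes from practical experience, so confirm on Thursday that most animals swim and remain healthy before calculating group sizes.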